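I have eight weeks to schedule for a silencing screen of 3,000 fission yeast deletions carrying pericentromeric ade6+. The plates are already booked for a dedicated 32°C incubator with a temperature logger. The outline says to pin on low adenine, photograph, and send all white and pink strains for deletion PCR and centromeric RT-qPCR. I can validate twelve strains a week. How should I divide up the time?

Heat weakens silencing, but with a logged incubator to ourselves I needn't plan around temperature drift.

The timetable really hangs on the length of the candidate list, and that is set by admitting every mild change in a trait with many possible causes. Even if only a small percentage of unrelated mutants nudge such a trait, a large collection supplies dozens of them, and each costs as much to validate as a true hit.

Here the trait is colony colour, and the extra strains are probably deletions that alter pigment while leaving silencing alone. I should expect the whites to be productive and the pinks to consume most of my weeks for little return. Dropping the pinks and stopping there would sacrifice the partial mutants.

The way to keep those is to rank by growth without adenine. It matches colour for strong defects, and its intermediate class is roughly fourfold richer in known silencing genes. The evidence is limited, but I can hope for about half as many candidates with no fewer known genes overall.

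So week one goes to pinning quadruplicates on adenine-free PMG with wild type, clr4Δ and sir2Δ. Around day five, when sir2Δ is distinguishable from wild type, I'll assign four grades: strong, intermediate, barely above wild type, and wild type. I'll pencil in three or four weeks of validation for everything in the first two grades, without demanding a colour change or setting aside a week for pinks.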